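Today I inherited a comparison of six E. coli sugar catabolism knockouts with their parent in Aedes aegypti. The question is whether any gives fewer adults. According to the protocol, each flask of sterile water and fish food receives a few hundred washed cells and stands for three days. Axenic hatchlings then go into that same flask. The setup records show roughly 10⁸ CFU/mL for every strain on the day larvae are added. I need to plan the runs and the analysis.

I first want to know where that biomass comes from. A density of 10⁸ CFU/mL can conceal a metabolic defect when it is delivered from a rich overnight culture, probably because larvae digest cells stocked with nutrients from the broth. Here only a few hundred cells enter each flask. Essentially everything the hatchlings meet has grown in place, on their own fish food, with the deletion already in effect. There is no meaningful supply of broth-made nutrients, so I will run the protocol as written.

1. I will prepare replicate flasks for the parent and each knockout, with identical water volumes and food rations. Uninoculated flasks will show whether the hatchlings are really axenic.
2. I will seed the flasks, wait the usual three days, and plate the water before adding equal numbers of larvae. That will confirm that my cultures behave like those in the records.
3. I will keep sampling the water during rearing and plate washed larvae, including fourth instars, since good growth in water does not guarantee colonization.
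4. Each day I will record emerged adults, stalled larvae and pupal deaths, which also gives me development times.
5. I will repeat the experiment with independent cultures and egg batches. Adulthood goes into a binomial mixed model, with strain as a fixed effect and experiment and flask as random effects, because larvae sharing a flask are not independent.
6. If a knockout yields fewer adults despite normal counts, I will complement it. If its counts fall during rearing, I cannot yet separate poor persistence from poor metabolic support.

Should a knockout match the parent with a tight confidence interval, I will report that the gene was not needed under these conditions. My next job is to book the incubator and autoclave the food.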